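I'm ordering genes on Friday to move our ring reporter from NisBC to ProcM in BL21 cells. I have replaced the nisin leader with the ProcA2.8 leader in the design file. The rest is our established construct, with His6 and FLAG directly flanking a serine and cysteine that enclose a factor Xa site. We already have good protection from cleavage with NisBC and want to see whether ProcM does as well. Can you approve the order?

Please add a gene with HA replacing FLAG, and make that your lead construct. The leader recruits ProcM, but the enzyme must still process a core that includes your tags. Although ProcM is promiscuous, strongly charged FLAG beside the ring may leave you with no cyclization, and you would wrongly blame the enzyme. HA carries much less charge and can rescue such a reporter. This is not established across designs, so measure protection for both genes, with and without ProcM. Treat tag choice as open again whenever you switch synthetases.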